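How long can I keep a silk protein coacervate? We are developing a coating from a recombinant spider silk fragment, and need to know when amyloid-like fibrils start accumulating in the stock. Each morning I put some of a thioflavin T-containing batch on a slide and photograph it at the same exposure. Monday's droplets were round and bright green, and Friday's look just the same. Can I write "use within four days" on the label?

The telling detail is that Monday's droplets were already bright. A viscous coacervate can probably restrain the dye enough to make it glow without fibrils, and droplets can keep that appearance while the sample forms amyloid. How often this happens is unknown, so your photographs cannot yet support the label.

Follow the fluorescence of the entire suspension instead. Seal fresh material with 20 µM thioflavin T in a plate at your storage temperature, and read it every quarter of an hour (excitation 440 nm, emission 485 nm). Subtract a buffer-plus-dye blank. If the signal rises clearly, let it level off, scale the starting value to 0 and the plateau to 1, and report when it crosses 0.5. Do this for several batches. Your storage limit should fall before the rise begins, well short of that half-time.

Then compare fresh and stored material by negative-stain electron microscopy, including some stored without dye. A sustained rise plus new, unbranched fibrils means conversion, however good Friday's slide looks.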